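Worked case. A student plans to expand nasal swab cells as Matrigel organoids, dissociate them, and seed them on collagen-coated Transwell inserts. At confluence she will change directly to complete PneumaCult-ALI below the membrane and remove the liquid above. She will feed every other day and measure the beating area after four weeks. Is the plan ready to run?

Cells grown as compact clusters are going straight into differentiation conditions. That can disappoint when the surface due to specialise is buried, probably because its projections lack space.

In Matrigel, nasal organoids often stay solid, unlike lung organoids, and may form few motile cilia. Such cultures can benefit from four days in growth-factor-free Advanced DMEM/F-12 to open their lumens before PneumaCult-ALI and DAPT. Reports conflict, so anyone differentiating intact spheres should check the benefit locally.

The difficulty requires an enclosed apical surface, however, and this student's cells will differentiate as a sheet. Whatever shape the organoids had is lost at dissociation, and the cilia will project into the open chamber. There is no lumen to enlarge. She should change medium at confluence as planned, with no pretreatment, and measure beating as usual.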